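In a luciferase screen for protein interactions, even pairs that never bind give off some light. Researchers often correct for abundance by dividing by the product of the two proteins' control signals. But background can rise more slowly than that product, so scarce non-binders get promoted and plentiful binders get buried. Any division carries an assumption about how the divisor behaves.

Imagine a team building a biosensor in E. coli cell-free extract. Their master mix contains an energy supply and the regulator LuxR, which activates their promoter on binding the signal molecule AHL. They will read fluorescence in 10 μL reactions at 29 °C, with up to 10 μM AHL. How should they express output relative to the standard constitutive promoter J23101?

Here the yardstick sits in a mixture built to respond to the treatment. If it changes for reasons the sample doesn't share, division introduces an error. The sensor's glow corresponds to the protein pair's light, and J23101 to the controls. Should J23101 dim with dose, the sensor would look too powerful and its response curve would bend. Screeners must fit their way out of the difficulty, but this team can avoid disturbing the divisor at all.

There is good reason to do so. In living E. coli, LuxR plus AHL can repress J23101, by nearly 80% at 20 μM. Nobody knows the mechanism, and extracts may differ. The team should divide all doses by one J23101 value from reactions given only solvent. Separately, they should run J23101 with neither component, each alone, and both, alongside a comparison promoter such as PlacIQ. A fall confined to J23101 with both would show that the repression carries over.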